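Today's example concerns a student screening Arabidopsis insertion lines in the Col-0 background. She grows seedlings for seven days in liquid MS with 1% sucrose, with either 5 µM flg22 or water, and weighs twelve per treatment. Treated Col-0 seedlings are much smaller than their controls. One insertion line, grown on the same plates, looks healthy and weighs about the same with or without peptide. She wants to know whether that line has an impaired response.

Start by comparing each genotype with its own water control. Percent inhibition is 100 × (1 − mean treated weight / mean mock weight), calculated within each experiment. Comparing treated weights alone would confuse a line's ordinary size with its response to the peptide.

You may remember that 1% sucrose can hide this response in poppy. That concern arises when we carry the Arabidopsis recipe into another species and trust an Arabidopsis control to vouch for it. Here the test plants are themselves Arabidopsis, and their own parental background responds in the very same medium. She can keep her recipe and read the missing inhibition as a property of the line.

She should now confirm it in the usual way. She germinates fresh batches of both genotypes on solid MS and transfers seedlings of matching age into her normal liquid medium. She adds 5 µM flg22 or water, again using twelve seedlings per treatment, and spreads both genotypes across the plates. After seven days under her usual light and temperature, she blots and weighs them. She calculates inhibition for each independent repeat and tests whether the treatment effect differs between genotypes, for example through a genotype-by-treatment interaction on log weights, with experiment as a block.

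Next she asks how early the response fails. She measures the reactive oxygen burst with luminol on leaf discs, including Col-0 and mock controls. An absent burst would point towards perception or early signalling. A normal burst would show that the line still detects flg22 and that the defect lies elsewhere in the route to growth inhibition.

If the weights repeat, she can report impaired flg22 growth inhibition in this line. To attribute it to the disrupted gene, she will need a second allele or complementation, as with any insertion mutant.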